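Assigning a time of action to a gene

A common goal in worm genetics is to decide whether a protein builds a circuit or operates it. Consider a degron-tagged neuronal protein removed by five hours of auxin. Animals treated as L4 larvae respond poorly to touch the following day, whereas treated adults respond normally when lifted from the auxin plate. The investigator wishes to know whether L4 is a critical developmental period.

The two groups differ in time since depletion began as well as in stage. A behaviour can outlast its supporting protein by many hours, and protein can remain low for days after auxin is withdrawn. The larvae may thus have lacked protein as adults, while the adults may have been tested too soon.

Begin by measuring the onset of touch failure under continuous auxin, separately for each stage. Use exposures of roughly 1 to 24 hours, timed to finish at matching ages. Delays cannot be borrowed from another stage, behaviour or target.

Then repeat both pulses, measuring protein and touch responses at withdrawal and after 24 and 48 hours, with age-matched controls. Draw each treatment window as the entire interval of low protein.

If adults also fail after a delay, the protein has an adult role. A developmental role gains support if the larval defect survives full protein restoration while adults tolerate equally long depletion. As long as protein remains reduced, a lasting defect cannot establish that the circuit was built wrongly.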